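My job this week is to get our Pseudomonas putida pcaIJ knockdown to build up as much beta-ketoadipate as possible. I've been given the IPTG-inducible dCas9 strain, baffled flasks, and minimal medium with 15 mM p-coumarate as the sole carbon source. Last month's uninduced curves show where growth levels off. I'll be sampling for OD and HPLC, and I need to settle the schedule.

I'll hold back the IPTG until ln(OD) starts climbing steadily. Adding it at inoculation sounds stronger, but these cells need PcaIJ to feed, so poorly repressed ones might take over. Waiting can bring the minimum growth rate down almost twofold and yield more product. Existing enzyme takes about three doublings to fade, so I must dose below one-eighth of the blank-corrected plateau OD. The evidence for this timing is slim, so I'll induce parallel flasks at inoculation and compare both product and the lowest sliding-window growth rates.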